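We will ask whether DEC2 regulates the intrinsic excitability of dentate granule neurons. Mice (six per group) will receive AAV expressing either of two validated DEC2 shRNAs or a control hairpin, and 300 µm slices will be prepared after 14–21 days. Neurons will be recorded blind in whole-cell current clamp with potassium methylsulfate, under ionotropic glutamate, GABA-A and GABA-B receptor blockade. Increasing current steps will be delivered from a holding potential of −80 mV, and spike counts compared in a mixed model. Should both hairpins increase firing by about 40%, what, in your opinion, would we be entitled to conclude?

My first question is whether −80 mV is a fair starting point for these cells. Current-step protocols assume that the holding potential leaves channels in something like their normal state. In a CA1 pyramidal neuron resting near −65 mV, holding at −80 mV would recruit HCN current and relieve inactivation of A-type potassium and T-type calcium channels, potentially exposing differences that matter little at rest. Mature dentate granule cells, however, normally rest at roughly −75 to −85 mV and have little sag. The imposed shift should be only a few millivolts, provided the junction potential is treated consistently. To erase a 40% increase at rest, knockdown would need to cause a substantial opposing hyperpolarisation. I have no reason to expect that, and the resting potentials and holding currents will show it directly.

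The method also assumes comparable cells, and the dentate contains immature neurons with high input resistance that fire with very little current. Could the groups differ in how many are sampled? Those cells are a small, recognisable minority near the hilar border, and recording is blind with AAV in every group, so a similar imbalance for both hairpins seems unlikely.

I also consider hairpin artefacts. The control accounts for much of the effect of infection and hairpin load, while two independent sequences are unlikely to produce the same increase through different off-target genes.

I would conclude that DEC2 knockdown increases the intrinsic excitability of dentate granule neurons, and thus that endogenous DEC2 normally restrains their firing, assuming the mixed model supports the effect with mouse as a grouping factor. Receptor blockade makes ongoing synaptic input an implausible explanation, and the starting voltage is physiological. The result would not yet identify the channel responsible, show that DEC2 regulates its gene directly, or establish an effect on seizures or behaviour.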